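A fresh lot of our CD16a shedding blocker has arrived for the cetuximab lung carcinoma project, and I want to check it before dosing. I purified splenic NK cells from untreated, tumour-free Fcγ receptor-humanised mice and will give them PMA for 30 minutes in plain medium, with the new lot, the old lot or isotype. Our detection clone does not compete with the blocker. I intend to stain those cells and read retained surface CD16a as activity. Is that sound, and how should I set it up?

Go ahead, and read surface CD16a on those cells as you intended. That reading becomes unreliable in NK cells and macrophages taken from treated tumours, where prolonged receptor engagement and local cytokines may lower CD16a despite blocked cleavage. In that setting, you would turn to blood NK cells. Your cells come from untreated, tumour-free animals and receive a brief PMA pulse, so they have no such exposure, and rapid loss will mainly reflect shedding.

1. Divide each cell preparation equally among isotype, old lot and new lot, at matched antibody concentrations. Use preparations from several mice.
2. Preincubate with the antibodies, then split each condition into PMA and vehicle wells. The vehicle wells will show whether the blocker itself slightly dims staining.
3. Incubate for your 30 minutes at 37 °C, then chill and spin the cells. Save the supernatants.
4. Stain promptly in the cold with your non-competing clone, including a fluorescence-minus-one control to set positivity.
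5. Gate live CD45⁺CD3⁻NK1.1⁺ singlets without using CD16 to identify them. Calculate 100 × CD16a⁺ NK cells / all NK cells for every well.
6. Check that PMA causes a clear loss in the isotype condition. If it does not, fix the stimulation before judging either lot.
7. For each antibody, subtract the PMA value from its vehicle value. An active lot gives a much smaller loss than isotype, and the new lot should match the old within your normal assay variation.
8. Measure soluble CD16a in the supernatants. It should be lower wherever the surface receptor was preserved.

If the old lot protects the receptor and the new one does not, take that at face value and hold the new lot back. If both protect it similarly, proceed with dosing.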